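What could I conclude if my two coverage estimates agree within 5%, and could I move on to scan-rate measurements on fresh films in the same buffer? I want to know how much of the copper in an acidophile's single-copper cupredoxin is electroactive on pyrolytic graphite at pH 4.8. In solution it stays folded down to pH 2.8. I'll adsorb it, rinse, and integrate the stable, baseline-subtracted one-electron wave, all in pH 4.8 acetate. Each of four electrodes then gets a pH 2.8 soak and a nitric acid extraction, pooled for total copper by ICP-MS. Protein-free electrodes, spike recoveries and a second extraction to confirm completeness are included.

The integrated wave counts copper centres that exchange electrons with the graphite, at one electron each, while ICP-MS counts all recovered copper regardless of its form. Their ratio is the electroactive fraction, provided both describe the same film. Electrode area cancels, so surface roughness does not affect the comparison.

The copper need not all be equally easy to recover. A protein that stays folded at pH 2.8 might retain its metal and remain adsorbed through that soak, making the total too low and any agreement misleading. However, nitric acid follows, and the extracts are pooled, so it does not matter which step releases the metal. The second extraction tests for a resistant remainder, spike recoveries cover analytical losses and matrix effects, and protein-free electrodes account for copper from the graphite and reagents.

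Adsorbed molecules may also differ in orientation or integrity. Poorly coupled protein and redox-silent copper would raise the ICP-MS value above the electrochemical one, which is exactly the difference being measured. Protein lacking copper contributes to neither value, and does not affect a conclusion stated per copper. Substantial film loss between the measurements could conceal an inactive fraction, but rinsing beforehand and obtaining a stable wave argue against it.

Fresh films may vary in loading, and four electrodes will show how reproducible the preparation is. They will be made and studied in the same pH 4.8 acetate used for the charge measurement, and the acid treatments occur only after voltammetry, so no result is being transferred between different chemical conditions. Electroactive molecules may still differ in electron-transfer rate, but that is a matter for the scan-rate series itself.

Agreement within 5% would support the conclusion that essentially all the copper in the adsorbed film is electroactive at pH 4.8, within measurement uncertainty and on the timescale of the scan. The scan-rate measurements on fresh films can then go ahead as planned.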